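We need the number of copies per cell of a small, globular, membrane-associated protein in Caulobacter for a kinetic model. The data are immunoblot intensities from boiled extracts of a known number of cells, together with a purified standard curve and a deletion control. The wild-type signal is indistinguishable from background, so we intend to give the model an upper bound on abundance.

The usual calculation reads that bound off the standard curve, wrongly taking survival through boiling for granted. In the linear range, signal is S = kNf, where k is detection sensitivity, N is molecules sampled, and f is the fraction remaining detectable. Even for globular membrane-associated proteins, boiling can push f towards zero, leaving N unconstrained.

Equal aliquots on one blot share k and N, so S(boiled)/S(unheated) = f(boiled)/f(unheated). Evidence is too sparse to predict this ratio. Therefore, split cold, protease-inhibited lysate in reducing Laemmli buffer between 95 °C for 5 minutes and room temperature for 10–15 minutes. Calibrate with spiked extract under whichever treatment best reveals a band the deletion lacks.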